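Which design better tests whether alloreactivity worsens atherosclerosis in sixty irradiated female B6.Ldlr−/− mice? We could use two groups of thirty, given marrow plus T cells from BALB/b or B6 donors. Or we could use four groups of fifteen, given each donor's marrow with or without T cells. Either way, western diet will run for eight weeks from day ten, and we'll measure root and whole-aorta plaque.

People will ask whether you'll have enough plaque so early, but eight weeks of western diet is adequate in these recipients.

The real issue is that the two-group design alters the origin of a whole cell lineage in order to alter one of its activities. Everything else heritable about that lineage comes along, and larger groups merely estimate the mixture more precisely.

Here, BALB/b brings both mismatched T cells and macrophages from an atherosclerosis-resistant strain. Its grafts can finish with less plaque than B6 grafts even though the T cells are doing harm, probably because the background wins out. You might confidently report protection. The evidence across labs is inconsistent, so choose a design that lets you check.

Take the four groups, confirming numbers against pilot variance. Give five million marrow cells, adding five million T cells where assigned. Declare BALB/b with versus without T cells as the primary contrast. The B6 pair is there to ask whether extra T cells suffice without a mismatch. Calculate the T-cell increment for each donor, expecting it to be positive for BALB/b and near zero for B6, and test the interaction.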